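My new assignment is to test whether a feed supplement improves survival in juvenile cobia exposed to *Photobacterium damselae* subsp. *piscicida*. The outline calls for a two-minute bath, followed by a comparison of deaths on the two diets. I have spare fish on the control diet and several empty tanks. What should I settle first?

Entry comes first. In 10 g kingfish, with one isolate, skin and mucus keep brief baths from killing dependably even at higher concentrations, whereas a tail cut makes mortality follow dose. Cobia may differ.

With ethical approval, I'll compare small cut and uncut groups in separate tanks, using identical anesthesia and two minutes at my highest planned dose. The cut will be one 1–2 mm scalpel nick on the tail. If uncut cobia develop enough culture-confirmed disease, I'll keep the ordinary bath. If only cut ones do, I'll adopt cutting and titrate afterward.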